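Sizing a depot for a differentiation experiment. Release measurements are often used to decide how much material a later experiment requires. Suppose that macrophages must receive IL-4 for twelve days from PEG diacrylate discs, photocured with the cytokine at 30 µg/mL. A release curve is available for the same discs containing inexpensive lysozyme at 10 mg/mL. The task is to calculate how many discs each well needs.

Scaling the lysozyme curve could overestimate delivery fiftyfold or more. Curing radicals probably spoil a limited amount of protein, which is negligible for concentrated lysozyme but nearly all the IL-4. Instead, cure blank discs containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charge prolongs release. Wash for five days, sterilise, rinse, and soak for 24 hours in five volumes of 2 µg/mL IL-4. Measure their release on your feeding schedule, since supporting evidence is limited. The disc count is the target concentration times the well volume, divided by one disc's released mass in the weakest interval.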